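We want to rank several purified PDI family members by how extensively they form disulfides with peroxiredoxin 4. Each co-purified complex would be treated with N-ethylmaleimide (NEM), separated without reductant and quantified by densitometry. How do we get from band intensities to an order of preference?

A linked band requires a bond that both existed and survived preparation. Let B be the bonded fraction in the folded complex and s the share surviving. Provided blocking prevents new bonds, the gel fraction is G = B × s. Since s cannot exceed one, B ≥ G. Ranking by G is safe only if survival is similar across partners.

Human Ero1–PDI gives reason to check. Its 1:1 complexes run roughly 15% linked, against roughly 90% without PDI's resolving Cys400. Whether peroxiredoxin 4 complexes have such a gap needs testing.

For each complex, compare G with the partner ratio from an equally loaded reduced lane. Where much associated protein runs unlinked, change each resolving cysteine of that family member to alanine separately. Block these beside wild type, and use the mutant whose linked band migrates normally. A large increase implicates that cysteine. It cannot supply B, because mutation may alter B as well as s, and the ratio counts unbonded partners too.

Rank the complexes whose linkage accounts for their associated protein, and list the rest unranked as "at least G."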